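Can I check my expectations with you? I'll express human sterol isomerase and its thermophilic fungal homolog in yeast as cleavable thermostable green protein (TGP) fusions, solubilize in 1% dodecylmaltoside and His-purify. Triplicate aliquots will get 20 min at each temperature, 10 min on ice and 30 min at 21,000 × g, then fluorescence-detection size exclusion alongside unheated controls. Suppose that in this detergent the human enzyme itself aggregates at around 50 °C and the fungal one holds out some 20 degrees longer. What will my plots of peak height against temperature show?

I start with what keeps a molecule in the peak: it must remain soluble, elute at the right size and still fluoresce. If the tag went dark before the enzyme aggregated, I would be measuring the tag. That would worry me with ordinary GFP, which fades in the mid to upper 70s °C under such heating. TGP holds out to roughly 90 °C, leaving a useful margin above even the fungal enzyme.

Next I wonder whether TGP could stabilize or destabilize its partner. It is a separately folded, highly soluble domain on a cleavable linker, whereas the isomerase's stability depends mainly on helix packing within the detergent micelle. A shift of a few degrees is plausible, but erasing a 20 degree gap would require a large effect on just one homolog, and I see no reason for that. Once the enzyme aggregates, it takes the still-fluorescent tag into the pellet or void volume, removing it from the measured peak. Cleaving the tag and repeating with UV detection would matter only if you needed exact untagged values.

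So I expect two falling sigmoid curves when peak heights are normalized to the unheated controls. The human fusion should stay near 100% at low temperatures, pass through half height around 50 °C and approach baseline above that. The fungal fusion should remain high after the human peak has gone, reaching half height around 70 °C. Those midpoints are apparent melting temperatures for 20 min of heating in dodecylmaltoside.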